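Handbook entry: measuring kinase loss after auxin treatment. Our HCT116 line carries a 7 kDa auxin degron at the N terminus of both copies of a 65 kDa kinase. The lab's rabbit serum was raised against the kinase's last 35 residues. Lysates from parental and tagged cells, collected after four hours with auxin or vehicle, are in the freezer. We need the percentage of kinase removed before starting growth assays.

A serum against a short terminal peptide can stop binding when a tag is fused to that same end. Here the degron is at the N terminus, so the C-terminal tail and its free carboxyl group are unchanged. Use the lab serum and quantify as usual.

1. Run equal amounts of parental and tagged lysates, with and without auxin, on one gel. The parental pair shows whether auxin itself affects the kinase.
2. Stain the membrane for total protein, so that you can correct for uneven loading and transfer.
3. Probe with the serum and locate the band near 72 kDa in vehicle-treated tagged cells. This is the kinase plus its degron, and it provides your baseline.
4. Measure that band within the linear range and normalise it to total protein, because saturation understates the loss.
5. Calculate the percentage removed as 100 × [1 − (auxin signal / vehicle signal)].
6. Include dilutions of vehicle-treated tagged lysate, so that a vanished band can be reported against a known detection limit.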